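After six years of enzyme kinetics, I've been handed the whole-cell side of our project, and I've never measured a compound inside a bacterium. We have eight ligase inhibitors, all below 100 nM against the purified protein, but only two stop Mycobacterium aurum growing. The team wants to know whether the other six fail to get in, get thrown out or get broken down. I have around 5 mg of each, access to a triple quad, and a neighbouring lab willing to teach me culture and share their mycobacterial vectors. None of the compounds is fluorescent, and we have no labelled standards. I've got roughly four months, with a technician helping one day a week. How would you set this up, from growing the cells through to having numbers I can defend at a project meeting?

I'd build one LC-MS/MS assay measuring parent compound in both cells and medium, using your two active inhibitors as benchmarks. Five milligrams is ample.

Spend month one learning culture and developing the method. Make 10 mM DMSO stocks, and prepare calibration curves in blank cell extract with an unlabelled analogue as internal standard. Check spike recovery.

In month two, pilot two compounds. Grow cells in supplemented 7H9 with 0.05% tyloxapol to OD600 0.6 to 0.8, then resuspend at about 5 in albumin-free medium with glucose, since albumin binds compounds. Add 10 µM inhibitor and sample 1 mL at 0, 10, 30 and 120 minutes. Spin through silicone oil, bead-beat in cold acetonitrile/methanol, and report pmol per mg dry weight. Include ice-cold and cell-free controls, because binding easily masquerades as uptake.

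In month three, run all eight on three independent cultures at one time point, with and without subinhibitory verapamil or CCCP. Add a 24-hour stability sample, and have your technician handle cultures and MICs.

Falling total parent indicates breakdown, and increased accumulation with inhibitors suggests efflux, though both have other effects. Low, unresponsive levels with full recovery could mean poor entry or undetected efflux, because CCCP may miss a proton-driven pump even at a dose that raises a control substrate such as ethidium.

Keep month four for repeats and a few pump knockdowns, including MmpL transporters. Compare their effects in live and paraformaldehyde-fixed cells, since fixation stops pumping but preserves gross envelope defects (validate this with ethidium). For a stable, passively entering compound, a rise only in live cells suggests efflux. If time allows, check that complementing with active, but not inactive, protein reverses it.

Also allow for a fourth answer, that compounds accumulate but lose to cellular substrate concentrations. Check whether ligase overexpression raises the two actives' MICs, as they could be working off target.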